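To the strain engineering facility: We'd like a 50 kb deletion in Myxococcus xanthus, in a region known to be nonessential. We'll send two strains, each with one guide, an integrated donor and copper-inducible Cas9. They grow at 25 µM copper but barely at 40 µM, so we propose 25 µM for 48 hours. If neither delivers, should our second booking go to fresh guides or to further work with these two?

Thank you for the details. People usually fear that a large deletion removes something vital, but your region is dispensable.

We'd look instead at the fact that both candidates pass or fail at one setting. A setting that reveals high activity can leave lower activity buried in the background. We see this in mapping a regulator's DNA binding, where sites apparently missing from a strain can turn up once the regulator is induced more strongly.

Your guides could be overlooked just as those sites are, probably through a shortage of Cas9, and you would pay to replace working material.

Please use the second booking for these two. Editing can be done above the concentration that stops growth, because cells recover from an exposure lasting about one generation. We would grow them without inducer, wash, and apply 200 µM copper for four hours, dropping any antibiotic whose marker is removed by repair. Inducer-free soft agar plates then need five to seven days. Support for this rescue is limited, so we can't promise a mutant, but let us screen about 300 pulsed colonies per strain before you commission fresh guides.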